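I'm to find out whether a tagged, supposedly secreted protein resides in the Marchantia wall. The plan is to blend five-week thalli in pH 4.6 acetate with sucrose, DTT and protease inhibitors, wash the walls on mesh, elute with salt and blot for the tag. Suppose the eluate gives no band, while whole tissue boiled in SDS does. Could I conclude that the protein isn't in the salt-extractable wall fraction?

My two samples have different histories. One is denatured at once, while the other lingers as a homogenate with live enzymes. Broken plant tissue can oxidize its phenolics into products that attach to proteins, making them harder to recover and recognize. A thiol should restrain that, but acid leaves very little of it in its reactive form.

Here the thiol is DTT, and mature Marchantia is known to give nearly black wall extracts in spite of it, probably through wall-held phenolics and abundant oxidases. My protein could be present, yet fail to elute or bind the antibody. I'd be assigning it to the wrong compartment, so a blank lane wouldn't settle anything.

Gel filtration won't remove the dark products, so I have to act before blending. I'll use 1% polyvinylpolypyrrolidone (PVPP), 20 mM DTT and 10 mM TCEP, a phosphine reductant that works in acid, then readjust to pH 4.6. I'll interpret the blot only if that preparation gives a light brown eluate with distinct bands on a stained gel.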